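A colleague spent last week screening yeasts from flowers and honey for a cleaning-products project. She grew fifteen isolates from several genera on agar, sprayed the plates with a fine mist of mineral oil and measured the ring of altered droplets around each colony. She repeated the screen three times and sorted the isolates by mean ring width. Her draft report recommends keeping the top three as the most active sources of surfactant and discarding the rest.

The screen is careful, but it does not yet justify discarding anything. Different yeasts can make chemically different surfactants, and a wide ring requires a product that moves across agar. A poorly soluble product may remain at the colony and score badly in every repeat. How often this changes the winner is unknown, so she should check all fifteen with an assay that needs no such movement.

She should grow parallel unsprayed plates, scrape each colony into 500 µL of sterile water and vortex for 10 seconds. She should then place 20 µL on flat Parafilm and photograph it after one minute, alongside water and 1% SDS. Wider drops indicate greater activity. Sensible precautions include using three independent cultures, matching optical densities and running a nonproducer extract.

The revised report should give two rankings, with rings showing reach and drops showing activity recoverable in water. A narrow ring with a wide drop suggests retained surfactant, and that yeast should be kept and retested. Only isolates negative in both assays should be called inactive.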